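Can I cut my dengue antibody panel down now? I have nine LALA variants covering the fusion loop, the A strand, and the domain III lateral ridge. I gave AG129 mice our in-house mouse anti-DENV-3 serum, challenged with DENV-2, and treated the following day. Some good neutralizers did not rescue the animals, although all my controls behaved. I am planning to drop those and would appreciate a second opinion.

Your anti-DENV-3 serum was raised in mice, and that could be deciding which variants look useful. Rescue probably depends partly on beating the serum antibodies to overlapping sites. People target a different mix of sites, so your failures might protect against human serum.

Keep all nine for now. Get primary DENV-3 convalescent serum from two or more people, which also holds serotype constant. Establish each serum's dose in a pilot, then rerun the panel with your nonbinding and protective controls, plus a nonimmune human serum group. Make your cuts from that experiment and treat the original as a tougher ranking test.

For an early indication, preincubate virus with each serum at its most enhancing dilution, add variant at 1,000 ng/mL, and read K562 infection after 48 hours. Look for less than half the serum-only infection. Across mixed epitopes like yours, this tends to follow protection better than neutralization does.

The supporting data are thin, and human serum could simply be more forgiving, so check that threshold against your own survival results.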